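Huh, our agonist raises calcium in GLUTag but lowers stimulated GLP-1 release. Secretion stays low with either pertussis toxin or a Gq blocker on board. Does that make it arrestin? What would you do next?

No, not yet. My first suspicion is that the blockers haven't given you a clean test. In GLUTag, YM-254890 lowers forskolin/IBMX-stimulated secretion by itself, which can hide a rescue, and pertussis toxin may not have worked fully. The receptor could also use both Gi and Gq, signal through pertussis-insensitive Gz, or be uninvolved if the agonist is acting off target.

I'd next run stimulated cells with and without agonist in four backgrounds: vehicle, pertussis toxin (100 to 200 ng/mL overnight), YM (lowest effective dose from 100 nM to 1 µM, for 30 minutes, then throughout), and both. If you use forskolin/IBMX, switch to 300 nM PMA, whose response YM should spare, and confirm that your agonist still inhibits. Include basal wells and calculate inhibition against each background's own stimulated control. If the agonist adds no inhibition on top of a blocker, and secretion still has room to fall, that pathway is implicated. Rescue only with both suggests redundancy.

Include 100 nM somatostatin, whose inhibition of the forskolin/IBMX response should be largely reversed by pertussis toxin, and check that YM abolishes your agonist's calcium response. Calcium and secretion can move in opposite directions, since a brief transient may be outweighed by sustained inhibition of cAMP or exocytosis. A slow calcium rise that resists YM would make me check LDH release for toxicity.

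If inhibition survives both validated blockers, run a concentration response and confirm receptor dependence with an antagonist or knockdown. Spike the agonist into a GLP-1 standard too, as a cheap check for assay interference. Then measure cAMP, where a pertussis-resistant fall would point toward Gz.

Arrestin becomes worth testing after that. Knock down both beta-arrestins and look for loss of inhibition, ideally restored by re-expression. Recruitment alone won't settle it, because most activated GPCRs recruit arrestin.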